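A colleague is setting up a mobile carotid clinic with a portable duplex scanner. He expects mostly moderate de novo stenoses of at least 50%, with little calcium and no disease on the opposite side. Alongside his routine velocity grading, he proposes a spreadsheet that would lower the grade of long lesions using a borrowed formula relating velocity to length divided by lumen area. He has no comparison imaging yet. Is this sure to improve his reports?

Longer de novo carotid stenoses can show slightly higher Doppler velocities, so velocity alone may overstate their tightness. But no, his spreadsheet is not sure to help. Length isn't an established cause, results differ between labs, and coefficients from one scanner may not transfer. An unvalidated downgrade could deny someone treatment. He should collect independently imaged cases and check whether length predicts higher velocity after allowing for area, and whether correction improves grading in held-out patients. Until then, he should record total length, keep validated velocity criteria and confirm borderline cases with other imaging.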